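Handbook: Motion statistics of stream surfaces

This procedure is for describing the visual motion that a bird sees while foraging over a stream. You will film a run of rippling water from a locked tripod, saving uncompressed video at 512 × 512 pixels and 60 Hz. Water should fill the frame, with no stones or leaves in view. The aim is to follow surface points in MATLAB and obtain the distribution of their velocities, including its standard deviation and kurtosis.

1. Create a Kanade-Lucas-Tomasi tracker with vision.PointTracker, setting BlockSize to [129 129] and NumPyramidLevels to 1. This step matters most. Experience at the bench is that the usual 31 × 31 window with three levels makes large false jumps on water that lacks distinct objects, and these enter your distribution as velocity spikes. The two changes together reduce the jumps, although why the jumps occur is unknown.

2. Set MaxBidirectionalError to 8. This limits how far, in pixels, a point may land from its starting position when tracked forward and then back. The 0.25-pixel limit used for solid objects rejects most water tracks and can leave too few to analyze. Eight is workable, though it has not been shown to beat values in between. It keeps more tracks without improving their accuracy.

3. Allow extra computing time, because these settings run more slowly than the usual ones.

4. Seed points with detectMinEigenFeatures on many frames, so that you sample the whole recording. Follow each point for 32 frames forward and 32 backward from its seed frame.

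5. Calculate v(t) = x(t+1) − x(t) along each track, where x is position, and take the standard deviation and kurtosis of these velocities. Label them as image motion in pixels per frame, since the visible pattern can move differently from the water itself.

6. Write down which tracks you kept, including whether you required them to be complete. In insect footage, keeping only complete, filtered tracks can cut the standard deviation by about a third and kurtosis by more than half. The loss could be errors or real fast motion, and water statistics may be affected as well.

Process every stream clip with the 129 × 129 window, one level and the 8-pixel limit, and report your selection rules beside the statistics.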